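Nodules can appear days late on a weak Medicago mutant given the standard bacterial strain, yet start on time with a more compatible one. Normal plants keep time with either. The mechanism is unknown, but the pattern is general: a trusted partner's shortcomings may emerge only in a particular combination.

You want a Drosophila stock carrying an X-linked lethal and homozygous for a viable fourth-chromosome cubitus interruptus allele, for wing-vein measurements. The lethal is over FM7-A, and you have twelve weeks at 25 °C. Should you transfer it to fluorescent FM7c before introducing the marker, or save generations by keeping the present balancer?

The shortcut assumes that a stock which behaves well in routine use stays neutral in a new pairing. The cases match in logic only.

| Role | Plant | Fly |
|---|---|---|
| Trusted partner | Standard bacterium | FM7-A |
| Reassurance | Normal plants nodulate on time | The lethal stays balanced |
| Tempting error | Overstating the mutant's defect | Calling the marker male-lethal |

Take the first route. FM7-A is known to be an X;4 translocation, whose rDNA and indispensable X tip sit on an unmarked fourth. Making the marker homozygous removes that chromosome and kills balancer males, the only males this stock has.

Whereas the plant calls for comparing partners, here you must replace one. Rebalance over FM7c, cross in the marker, and select homozygotes of both sexes. That last step also clears any translocated fourth.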